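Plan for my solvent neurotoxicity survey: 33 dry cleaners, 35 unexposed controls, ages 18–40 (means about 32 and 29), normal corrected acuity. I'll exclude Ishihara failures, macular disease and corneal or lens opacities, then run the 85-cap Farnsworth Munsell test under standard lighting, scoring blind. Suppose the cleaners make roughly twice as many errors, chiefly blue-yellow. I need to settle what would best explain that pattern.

What I'm measuring starts as a small spectral difference between neighbouring caps. Standard lighting gives both groups the same difference, so the first place it can go missing is the eye. A yellowing lens absorbs short wavelengths and produces blue-yellow errors even without an opacity. Could the age gap do that? Scores change only slowly around thirty, and doubling them takes decades, so three years should contribute very little.

The remaining light is absorbed by the cones and turned into opponent signals. Ishihara screening removes most congenital red-green defects, congenital tritan defects are too rare to matter, and I've excluded evident macular disease. That leaves subtle dysfunction of the retina or later pathway. Short-wavelength cones are sparse, and their pathway commonly shows acquired toxic damage early, which fits the pattern. Heavy smoking, alcohol or diabetes could act here too, so I'd record them, but the groups would have to differ markedly for these to double errors in people this young.

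The signal then becomes a cap arrangement, and the misplacements become a score. Solvent-related sluggishness or lower motivation could add errors at this stage, and ordinary errors do cluster somewhat in the harder blue-green region. Still, carelessness should add mistakes around the whole circle, whereas an excess concentrated at both blue-yellow poles points to a sensory loss. The total discards that distinction, so I'll keep the partial scores for each axis. Blind scoring leaves little room for distortion in the last step.

My best explanation is a mild acquired blue-yellow deficit from occupational solvent exposure, most likely perchloroethylene if that is what these shops use. A retinal contribution is plausible, although this test cannot locate the damage, and the survey supports the cause without proving it.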